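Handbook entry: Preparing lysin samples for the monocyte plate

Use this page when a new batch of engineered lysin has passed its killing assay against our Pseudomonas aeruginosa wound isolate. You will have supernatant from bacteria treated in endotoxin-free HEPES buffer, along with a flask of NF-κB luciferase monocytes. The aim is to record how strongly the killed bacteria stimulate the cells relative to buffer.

1. Keep most of the supernatant unfiltered, because routine 0.22 µm sterilization can wipe out its activity, possibly by catching debris clumped by lysin.
2. Filter one matched aliquot. The effect is little studied, so each enzyme needs its own comparison.
3. Culture 100 µL of each on agar, with lysin neutralized, overnight or longer at 37°C. Accept only blank plates, since survivors can kill monocytes.
4. Assay both side by side, dividing each signal by the buffer signal. Record the unfiltered value as the result, because the filtrate may understate it.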